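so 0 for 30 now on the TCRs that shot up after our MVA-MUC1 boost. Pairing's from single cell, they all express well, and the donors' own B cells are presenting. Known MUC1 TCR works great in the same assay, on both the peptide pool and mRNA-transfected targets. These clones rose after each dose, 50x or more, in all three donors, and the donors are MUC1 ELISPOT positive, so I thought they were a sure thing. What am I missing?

They're most likely specific for MVA. Every dose boosts vector responses too, and a large poxvirus offers far more foreign epitopes than a tolerized self antigen does. Picking the biggest expansions therefore favors vector clones, while your ELISPOT signal can come from much smaller ones. For scale, 100 spots per million PBMCs is only 0.01% of the cells.

Test the TCRs you already have against autologous B cells that are uninfected, infected with empty MVA, or infected with MVA-MUC1. Start around an MOI of 5, infect overnight, and confirm infection and viability. If the B cells infect poorly, use monocyte-derived dendritic cells.

1. If both viruses activate them, they're vector-specific, which is what I expect for most. Keep a couple as controls.

2. If only MVA-MUC1 works, compare the actual insert with your peptides and mRNA. Junctions, tags or an additional transgene could supply epitopes you haven't tested, so cover those with new peptides.

3. If neither works, check whether the clones were CD4 or CD8. Your reporter may lack the right coreceptor, which a strong control TCR can mask. Add it, and try dendritic cells fed infected cell lysate for the CD4 clones. I'd only pursue MUC1 glycopeptides after that. Bystander expansion is unlikely with repeated 50-fold rises.

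To find the real MUC1 TCRs, stimulate postboost PBMCs for 18 to 24 hours with the pool that worked in the ELISPOT, at about 1 µg/ml per peptide. Sort CD137-positive CD8 cells and OX40/CD137 double-positive CD4 cells for paired sequencing. Run DMSO and empty MVA alongside, and choose clones enriched only with MUC1, however modest their rise in blood. If there are too few cells, expand with peptide for 10 to 14 days first, adding IL-2 from day 2 or 3.

You may be able to skip another single-cell run: bulk beta sequencing of the sorted cells could identify clones whose pairs are already in your data.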